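When we disable something with one small alteration, we often leave part of its activity behind, and enough time or enough molecules will make that part count.

Electrophysiologists use a mutation called Y512A to hold open the slow gate of the CLC-0 chloride channel, so that they can study its fast gate alone. But the slow gate goes on closing. Its brief closures get counted as fast ones, and the fast gate seems less open than it is.

Molecular biologists may similarly count on methylation of one strand to protect a site from the enzyme Eco72I. After overnight digestion, something like half the DNA is cut anyway. We don't know why, so what these cases share is a pattern of incomplete shutdown.

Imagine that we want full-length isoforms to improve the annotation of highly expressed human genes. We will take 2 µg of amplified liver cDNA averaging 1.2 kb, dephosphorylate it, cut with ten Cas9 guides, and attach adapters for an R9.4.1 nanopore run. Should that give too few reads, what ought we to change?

Removing a phosphate is our one small alteration, corresponding to the mutation or the methyl group. The activity that probably persists is ligation of one adapter strand to the untouched 3′ hydroxyl. With 5 pmol of ends on offer, enough unproductive adapter comes through to occupy most pores, and real isoforms go unseen. Unlike the channel's longer closures, this can't be edited out afterwards, because the reads were never collected.

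Phosphatase by itself does not make amplified cDNA inert. Start again by capping its ends with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ for two hours at 37 °C. Inactivate, purify, dephosphorylate and cut. Then remove the lingering Cas9 with thermolabile protease, a step worth about fourfold in yield on abundant repeats. A small panel like ours may still give modest output, so judge the blocking by the first half hour, when the adapter state should be almost absent.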